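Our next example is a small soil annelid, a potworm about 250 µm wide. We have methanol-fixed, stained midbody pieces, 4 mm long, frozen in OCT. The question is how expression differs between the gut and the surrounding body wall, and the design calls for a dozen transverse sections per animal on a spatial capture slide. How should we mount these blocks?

With something this slender, you might consider re-embedding it on OCT already cut flat on the chuck. That earns its trouble when you need a complete longitudinal series, because a slight tilt carries the body out of the cutting plane.

Here, though, we are cutting across the animal. A few degrees of tilt makes each circle imperceptibly oval, and gut and body wall both remain in view. Mount the existing block with the worm pointing at the cutting plane, trim until you reach a complete ring, and collect your twelve sections normally.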